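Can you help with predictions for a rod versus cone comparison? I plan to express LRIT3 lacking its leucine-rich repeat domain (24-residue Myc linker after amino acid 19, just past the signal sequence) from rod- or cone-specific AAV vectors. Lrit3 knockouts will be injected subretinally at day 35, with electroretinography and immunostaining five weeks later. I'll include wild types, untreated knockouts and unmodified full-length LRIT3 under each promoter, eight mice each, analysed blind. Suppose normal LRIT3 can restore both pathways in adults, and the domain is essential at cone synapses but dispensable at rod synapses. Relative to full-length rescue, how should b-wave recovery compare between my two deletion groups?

On your assumptions, the deletion construct should rescue the rod pathway and fail to rescue the cone pathway. Rod expression should restore the dim-flash, dark-adapted b-wave about as well as full-length LRIT3 under the same promoter, whereas cone expression should leave the light-adapted b-wave near the untreated knockout level.

The one feature that might undo this is the Myc linker, since the deletion construct carries it and your full-length controls do not. If it blocked signal peptide cleavage or delivery to the synapse, you could see a failure that had nothing to do with the missing domain. To change your prediction, though, it would have to disable the protein in rods, because cones will fail without the domain anyway. That is unlikely. Just past the signal sequence is the standard place to tag a membrane protein of this kind, as it preserves the targeting signal and leaves a short, flexible peptide at the mature N terminus, without interrupting the remaining immunoglobulin-like, fibronectin or transmembrane regions.

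Both deletion groups also receive the same tagged protein. Successful rod rescue would therefore show that it can fold, reach a synapse and function with the linker attached. Blaming the cone failure on the tag would require a cone-specific effect of a small terminal peptide, and nothing here points to one.

Subretinal injection transduces only part of the retina, so even full-length rescue will probably fall short of wild-type amplitudes. Express each deletion group's improvement over untreated knockouts as a fraction of the improvement with its promoter-matched full-length control, using the immunostaining to confirm comparable coverage.

The straightforward prediction holds. Relative recovery should be close to complete for the rod group's scotopic b-wave and close to zero for the cone group's photopic b-wave.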